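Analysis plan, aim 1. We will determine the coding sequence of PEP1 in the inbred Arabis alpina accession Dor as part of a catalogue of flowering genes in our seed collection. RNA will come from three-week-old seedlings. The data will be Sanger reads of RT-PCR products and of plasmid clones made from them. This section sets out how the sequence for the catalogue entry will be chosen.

We will amplify with two different forward primers in separate reactions, holding the cDNA and reverse primer constant. Dor's duplicated first exons yield two PEP1 coding sequences, and the forward primer determines which dominates, so a single reaction could put the minor form in the catalogue however many clones we read. We will compare direct traces across the first codons, clone products that disagree or show mixed peaks, and tally each reaction separately. After sequencing the locus, including about 10 kb upstream, we will enter each form under its genomic copy.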